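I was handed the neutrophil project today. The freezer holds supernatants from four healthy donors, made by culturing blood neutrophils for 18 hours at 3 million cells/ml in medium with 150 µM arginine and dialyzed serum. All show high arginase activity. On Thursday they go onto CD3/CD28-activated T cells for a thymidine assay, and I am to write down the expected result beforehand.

These activity readings come from giving the enzyme optimized conditions, so they tell me its capacity. In culture, it needs days to deplete arginine, whereas neutrophils release a small, unidentified T cell stimulant within minutes. Suppression takes about 48 to 72 hours of conditioning to dominate. Ours had 18, so I predict increased proliferation, perhaps severalfold, without any inhibitor. I cannot count on transferred enzyme exhausting arginine in time to stop division.

To test this, I will collect fresh supernatants at 30 minutes and 24, 48 and 72 hours, with and without 1 mM nor-NOHA from the start. I will hold density constant, since sparse cultures may never suppress, and include inhibitor-only and arginine-free controls. I also need arginine measurements at harvest and after T cell culture.

After 48 hours of activation and a 16-hour pulse, I will divide counts by each donor's activated medium control. The inhibited arm shows the available stimulation, and the gap between arms shows arginase's effect. The evidence for these timings is limited, so our crossover may differ.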